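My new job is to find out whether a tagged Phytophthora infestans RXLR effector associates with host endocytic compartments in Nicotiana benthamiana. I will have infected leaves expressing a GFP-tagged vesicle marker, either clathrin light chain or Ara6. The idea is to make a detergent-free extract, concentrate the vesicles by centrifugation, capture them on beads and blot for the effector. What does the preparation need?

The natural first try is to clear at medium speed and collect at 100,000 × g, since coated vesicles are small. Here that would waste the better material. These effectors co-purify with either bait mainly from the 30,000 × g pellet, and only weakly from the 100,000 × g pellet that follows. They might ride in larger compartments such as late endosomes, or the faster spin might injure vesicles and hinder capture. An input blot won't help me choose, as both pellets contain bait and effector.

So I need to filter, clear at 1,000 × g for 10 min and 16,000 × g for 40 min, then pellet for 1 h at 30,000 × g. Once resuspended, that gets 1 h with 20 μL of control beads, then a night at 4 °C with 20 μL of anti-GFP beads.

The eluate should lack ER, Golgi and chloroplast markers, and an extracellular protein tagged like my effector should fail to co-purify in a parallel preparation. I'll build the experiment around the 30,000 × g pellet.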